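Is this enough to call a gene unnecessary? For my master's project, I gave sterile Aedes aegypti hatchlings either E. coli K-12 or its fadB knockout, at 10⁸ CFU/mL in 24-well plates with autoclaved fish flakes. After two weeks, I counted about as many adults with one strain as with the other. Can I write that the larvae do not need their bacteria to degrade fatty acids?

Not yet. Such a large inoculum probably feeds larvae ready-made metabolites, covering for the missing pathway, and extra replicates would leave that unchanged. A small inoculum has to grow on the flakes using its own metabolism. Run both strains, washed, at about 10³ and 10⁸ CFU/mL together, checking that the parent works at the lower dose. Count viable bacteria in the water over time and in fourth instars. Fewer adults at 10³, despite normal proliferation and colonisation, suggests the pathway contributes. Call it unnecessary on this diet only if the low-dose confidence interval excludes a meaningful loss.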